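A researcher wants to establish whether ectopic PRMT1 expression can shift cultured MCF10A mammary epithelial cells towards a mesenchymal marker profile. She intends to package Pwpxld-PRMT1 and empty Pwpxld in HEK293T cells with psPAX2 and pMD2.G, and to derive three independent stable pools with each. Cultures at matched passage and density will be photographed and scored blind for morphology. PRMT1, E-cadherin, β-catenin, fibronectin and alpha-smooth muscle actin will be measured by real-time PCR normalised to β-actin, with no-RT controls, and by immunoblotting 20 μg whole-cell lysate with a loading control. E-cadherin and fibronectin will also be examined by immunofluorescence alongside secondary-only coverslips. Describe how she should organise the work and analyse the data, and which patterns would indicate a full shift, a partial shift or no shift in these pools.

Lentiviral expression could raise PRMT1 beyond the levels found in tumours. That would limit claims about cancer, but the question is whether ectopic expression can shift these markers, so even a large excess leaves the answer valid. MCF10A cells also look more mesenchymal when sparse, but matched density, passage and empty-vector pools make that an unlikely source of a consistent difference.

She should derive the pools as three parallel pairs, confirm comparable transduction and raised PRMT1, and collect images, RNA and protein together under identical feeding. After checking that no-RT controls are clean and β-actin is steady per unit RNA, she should compare ΔCt values and linear-range, loading-normalised band intensities, treating each pool as one observation. Immunofluorescence needs fixed settings, with background judged from secondary-only coverslips.

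A full marker shift would combine reduced E-cadherin, including loss from junctions, with increased fibronectin and alpha-smooth muscle actin and scattered, elongated cells across pools. Falling β-catenin would support this, although it can relocate without declining. A partial shift would be a reproducible subset, such as fibronectin gain with retained E-cadherin, with staining helping to distinguish intermediate cells from a converted subpopulation. No shift would mean control-like markers and morphology despite confirmed PRMT1 overexpression.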